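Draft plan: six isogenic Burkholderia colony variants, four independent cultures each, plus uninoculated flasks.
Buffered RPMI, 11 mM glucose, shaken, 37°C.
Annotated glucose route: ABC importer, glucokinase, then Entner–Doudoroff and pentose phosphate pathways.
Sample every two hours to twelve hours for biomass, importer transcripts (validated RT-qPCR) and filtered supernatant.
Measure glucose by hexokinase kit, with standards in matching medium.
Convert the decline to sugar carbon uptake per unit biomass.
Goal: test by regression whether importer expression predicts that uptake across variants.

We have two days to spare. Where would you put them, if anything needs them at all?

A glucose molecule in one of these shaken flasks first crosses the outer membrane into the periplasm. The annotated route has it wait there for the ABC importer, but many Burkholderia also have a membrane-bound glucose dehydrogenase facing that space. With ample oxygen and 11 mM glucose, the molecule may be oxidized to gluconate and then 2-ketogluconate. Either product can drift back into the medium or enter later through its own transporter. In the filtered sample, both are invisible to the hexokinase kit, so their carbon would be recorded as taken up while it is still outside the cell.

The existing controls handle other problems. Uninoculated flasks reveal evaporation and abiotic loss, matching standards cover medium interference, and independent cultures with validated RT-qPCR support the expression measurements. None detects oxidation by the cells, and the buffer could mask the acidification that would otherwise give it away. Annotation of the direct route does not show that the oxidative one is absent.

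This is a risk rather than a certainty for your strain, but it bears directly on the regression. Colony variants can differ widely in metabolic regulation despite a shared background. A strong oxidizer with little importer expression would appear to take up sugar rapidly, which could hide a real relationship or produce a misleading one. Because the acids can accumulate and later be consumed, the final sample alone could miss the problem.

Put the two days into one pilot time course of all six variants, measuring gluconate and 2-ketogluconate alongside glucose in the supernatants, by chromatography against standards. If the acids are negligible relative to glucose loss throughout, run the plan as written. If they accumulate, measure them in the main experiment and subtract their carbon from the glucose decline before regressing, treating the result as net sugar carbon uptake by all routes.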